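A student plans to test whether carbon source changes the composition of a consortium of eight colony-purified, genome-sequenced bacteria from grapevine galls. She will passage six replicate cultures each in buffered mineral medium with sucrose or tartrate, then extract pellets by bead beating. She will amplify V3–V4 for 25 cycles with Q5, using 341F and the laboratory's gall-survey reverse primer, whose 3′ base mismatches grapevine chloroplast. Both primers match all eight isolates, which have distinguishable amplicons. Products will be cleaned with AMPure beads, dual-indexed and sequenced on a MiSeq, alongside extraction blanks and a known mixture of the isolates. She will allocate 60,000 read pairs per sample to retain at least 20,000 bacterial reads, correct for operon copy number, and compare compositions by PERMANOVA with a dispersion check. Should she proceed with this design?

The pairing of Q5 with that reverse primer catches my attention. A proofreading polymerase can remove a mismatched 3′ base and then extend the primer, so discrimination against chloroplast could be lost unless the end is chemically protected, though some labs see this effect and others do not. In gall tissue, that could let plastid sequences consume much of the run. Here, though, the DNA comes from colony-purified bacteria grown in mineral medium, so there is no grapevine template to amplify. Both primers match all eight isolates, leaving no terminal mismatch to repair and no reason to change the enzyme or primer.

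That also settles my main question about depth. Keeping 20,000 of 60,000 read pairs requires only a third to survive filtering and merging, which is a comfortable allowance with the usual long paired MiSeq reads. A member contributing one percent of the amplicons would yield roughly 200 reads. Very rare members might drop below detection, but that would not conceal a substantial compositional change.

I next consider whether the reads represent the cultures fairly. The isolates may differ in ease of lysis, amplification efficiency and operon number. Bead beating and moderate cycling limit the first two biases, the known mixture shows how much distortion remains, and the genomes support copy number correction. Their distinguishable amplicons also make chimeras and contaminants easy to recognise, with help from the blanks.

On the culture side, consuming tartrate tends to raise pH, whereas sucrose metabolism can lower it. The medium is buffered, and any remaining shift, like cross-feeding on released sugars, is a consequence of the carbon source she is testing. One substrate might also produce more variable communities than the other, but the dispersion check will help her distinguish that from a shift in average composition.

I think she should proceed as planned. I am confident that chloroplast carryover poses a negligible risk in these cultures, and fairly confident that the remaining biases are too well controlled to create a misleading difference.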